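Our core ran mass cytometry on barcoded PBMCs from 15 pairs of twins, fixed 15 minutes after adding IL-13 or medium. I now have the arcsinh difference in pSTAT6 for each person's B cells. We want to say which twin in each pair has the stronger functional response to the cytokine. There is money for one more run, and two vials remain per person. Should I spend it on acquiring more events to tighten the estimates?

Spend it on a next-day response. Extra events would sharpen a number that can put the wrong twin first. IL-13Rα1-LOR1a, a short-tailed receptor isoform whose abundance differs among people, permits STAT6 phosphorylation but drives many target genes poorly and opposes the full-length receptor. Metal tags cannot reveal which form produced the signal, and a surface receptor antibody sees both.

Enrich B cells by negative selection, handling co-twins together. Give half of each preparation IL-13 and leave half in medium. Start at 20 ng/mL, checking on a few samples that this does not turn nearly every cell CD23-positive. Harvest both halves at about 24 hours and stain for viability, CD19 and CD23.

For each person, subtract the CD23-positive percentage of live B cells in medium from that in IL-13. Compare twins on this difference.

Your existing run becomes supporting information. Strong pSTAT6 with little CD23 gain points to a downstream defect, while two weak readings could mean a bad thaw. The isoform has been examined in few people, so confirm surprising pairs with the last vial when funds allow.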